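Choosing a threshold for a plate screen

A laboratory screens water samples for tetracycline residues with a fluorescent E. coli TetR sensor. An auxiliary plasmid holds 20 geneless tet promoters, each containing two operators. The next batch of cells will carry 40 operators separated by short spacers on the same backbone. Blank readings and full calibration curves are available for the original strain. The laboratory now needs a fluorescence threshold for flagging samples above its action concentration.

The operators have lost their surrounding promoters. Although there are still 40, bare operators should capture more TetR, giving brighter blanks, lower fold induction and a response at lower concentrations. The old threshold could therefore flag acceptable water.

One possible reason is that promoters initiate transcription even without a gene, disturbing repressor binding. This mechanism is unproven, spacing may contribute, and the ranking has little testing across strains and backbones. No general correction factor exists, so obtain the threshold as follows.

1. Build bare arrays of several lengths, such as 10, 20 and 40 operators. Use varied 10–30 bp spacers, omit sigma factor binding elements and add a downstream terminator.
2. Include promoter arrays with matching counts, calculating sites per cell as repeats × operators per repeat × plasmid copy number. Use the empty backbone as the zero, since it can affect growth and output.
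3. Titrate every strain with tetracycline standards, including blanks and concentrations well below the old range.
4. Fit f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), where I is concentration, αk is leak, k is amplitude, K is the midpoint and n is steepness. Do not report K for a nearly flat curve.
5. Plot K, leak and fold induction against site count for each design. Counts giving equal effects reveal relative potency. Choose the shortest array that adequately separates the action concentration from the blank, expecting fewer than 40 bare operators to match the original response.
6. Passage that construct in a recA-deficient host and confirm its length by restriction digest. Check single-cell variation too, because repressor decoys tend to increase noise.
7. Evaluate its fitted curve at the action concentration to obtain the threshold, and verify it with spiked water samples on either side.

If the 40-operator replacement must be used, it still needs a threshold from its own calibration.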